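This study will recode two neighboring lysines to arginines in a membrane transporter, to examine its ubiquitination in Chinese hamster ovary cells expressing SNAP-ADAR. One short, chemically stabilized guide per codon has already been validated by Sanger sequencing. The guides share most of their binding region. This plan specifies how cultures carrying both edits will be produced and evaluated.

A conventional plan would use sequential delivery or a new dual-site guide to prevent competition. That probably overestimates occupancy, because short stabilized guides appear to dissociate while their edits persist. Our primary condition will therefore be both existing guides in one transfection mix, each at its validated dose.

Each reference condition will contain one guide plus a non-overlapping guide that recruits the enzyme, at the same total dose. Residual guides will be sequestered with complementary DNA before reverse transcription. The endpoint at each site will be the Sanger peak-height ratio G/(A+G).

If yields are preserved, we will adopt the mixture. If they fall below the validation values with either partner, we will suspect limiting enzyme or delivery and titrate the dose. We will consider staggering or redesign only if the overlapping pair alone loses yield. Because prior support is sparse and may not transfer to hamster cells, this check will precede the ubiquitination assays. Any claim that both edits share a transcript will rest on sequencing individual amplicons.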